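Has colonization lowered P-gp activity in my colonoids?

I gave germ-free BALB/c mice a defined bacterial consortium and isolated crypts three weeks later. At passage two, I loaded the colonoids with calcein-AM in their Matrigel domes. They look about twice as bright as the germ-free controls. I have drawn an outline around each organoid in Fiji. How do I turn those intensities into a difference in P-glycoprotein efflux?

Most people would read brighter as less efflux, then normalize to inhibitor-treated wells. Neither move is safe here. Calcein-AM lights up only after hydrolysis, and colonization can drive carboxylesterases up steeply while also raising P-gp. Your colonoids are probably apical-in too, so exported dye stays within your outlines. Their pumping could be higher, lower or unchanged.

If h, p and d are rate constants for hydrolysis, pumping and passive escape, a simple model makes brightness proportional to h/(h + p + d). The inhibitor ratio becomes 1 + p/(h + d), so hydrolysis drops out only when it is much slower than escape.

Move each mouse's cells onto permeable supports and check orientation and tightness. Follow rhodamine 123, which is already fluorescent, in both directions with and without tariquidar. Divide each linear flux by area and starting concentration, then take basolateral-to-apical over apical-to-basolateral. Compare how much tariquidar reduces that ratio.

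If you must keep the domes, measure inhibitor-sensitive lumen-to-epithelium rhodamine accumulation. Either way, check lysate hydrolysis, because direct evidence for the esterase explanation is sparse.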